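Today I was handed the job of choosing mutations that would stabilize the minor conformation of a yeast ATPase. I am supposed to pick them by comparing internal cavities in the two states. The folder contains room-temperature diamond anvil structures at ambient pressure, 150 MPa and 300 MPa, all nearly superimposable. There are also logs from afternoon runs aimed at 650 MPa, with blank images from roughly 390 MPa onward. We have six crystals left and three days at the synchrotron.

Do I actually have two states? Such similar models probably show one conformation being squeezed, so mutations picked from them would answer the wrong question. I need coordinates from beyond 390 MPa.

My first instinct is to reach 650 MPa and wait. But if a transition is scrambling the lattice into mixed conformers, order will be gone before I arrive, with no assurance of its return. Cooperative switching is thought to be slow, and the wait that has support comes well before the transition. I cannot assume that a very slow ramp would substitute.

I will first make sure that the crystals are stable in the pressure medium and that our ambient model came from that same medium, since concentrated PEG can order loops. The logs already give me a threshold, which saves sacrificing a crystal to follow resolution and volume until failure.

Two-thirds of 390 is 260 MPa. After checking that this lies on the linear part of the volume curve, I will park a fresh crystal there on the first evening for 12–16 hours. Everything else must fit around that night. Weaker spots will not be a reason to unload it.

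In the morning I will read the pressure again, then add 50 MPa every 5–10 minutes, a plausible pace that has not been validated. At 650 MPa I will collect once both pressure and cell are constant. The whole recipe rests on little evidence, so I am reserving the second night for a new crystal, held longer or at another pressure.

I will calculate cavities only if the volume plot shows a break, which could be an expansion, and the maps show a changed conformation. Repeated failure might mean unfolding or a state this lattice cannot accommodate. In that case I will report that these crystals cannot guide the mutations.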